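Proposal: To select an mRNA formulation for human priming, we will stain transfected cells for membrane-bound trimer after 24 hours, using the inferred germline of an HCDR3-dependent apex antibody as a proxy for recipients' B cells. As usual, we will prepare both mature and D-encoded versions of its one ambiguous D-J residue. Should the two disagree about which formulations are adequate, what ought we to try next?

Review: Both versions are guesses about a single past event, yet your decision concerns many people in whom that event happens independently. A shortlist drawn from one case can omit the population's usual outcome altogether, and no tie-breaker will then find it.

Your two residues come from asking what one donor's ancestral cell contained. In recipients, trimming, nucleotide addition and the J segment could make a third residue predominant. More lineage analysis wouldn't reveal that, and trusting the brighter stain could advance a formulation whose trimer most precursors ignore. For PG9, the common residue is tyrosine, which is on neither side of the usual choice, though that doesn't tell us the answer for your antibody.

I would go next to deep heavy-chain repertoires from several unexposed donors, since your proxy ought to resemble the precursors they share. Revert the plainly templated residues, then retrieve long HCDR3s with the same D-J pattern and spacing, leaving a wildcard at the disputed site and no constraint on the V-D junction. Score each clonotype once per donor. Take the most frequent residue, check that removing any one donor leaves it in front, and stain with that version even if it gives the dimmest signal.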